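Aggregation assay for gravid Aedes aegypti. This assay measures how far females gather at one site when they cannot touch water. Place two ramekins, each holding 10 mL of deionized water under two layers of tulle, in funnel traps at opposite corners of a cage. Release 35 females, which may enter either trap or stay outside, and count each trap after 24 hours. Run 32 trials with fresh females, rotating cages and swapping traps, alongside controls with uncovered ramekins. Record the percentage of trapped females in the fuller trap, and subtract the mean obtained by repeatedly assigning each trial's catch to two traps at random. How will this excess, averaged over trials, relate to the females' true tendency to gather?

Water vapour passes through the tulle and draws females in, while the funnels largely retain them, so each count records one choice. Even independent choices leave one trap fuller: with 20 females caught, it averages about 59%. Randomly reassigning each trial's actual catch removes this chance imbalance, including its greater size when few females enter.

With equivalent traps, the mean excess is therefore a sound index of gathering beyond chance. It will lie near zero if females choose independently and rise as they increasingly join one another, reaching about 41 percentage points if all 20 share a trap. Comparison with the uncovered ramekins shows whether access to water changes that tendency.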